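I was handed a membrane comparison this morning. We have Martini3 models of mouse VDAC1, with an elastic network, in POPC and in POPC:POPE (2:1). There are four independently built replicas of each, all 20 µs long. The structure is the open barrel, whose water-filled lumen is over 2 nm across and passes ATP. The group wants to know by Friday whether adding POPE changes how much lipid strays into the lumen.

Could water be deciding this answer for me? That happens when a pore should dewet but stays wet in Martini3, possibly because the network stops it narrowing. I would then need a water-excluded condition too, since drying can raise lipid entry and erase a composition effect. But this open barrel is full of water in the very state we care about, so the existing runs will do. I'll count water, headgroup beads, tail beads and distinct lipids in one fixed lumen volume, then compare the membranes directly, with error bars from the replicas.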